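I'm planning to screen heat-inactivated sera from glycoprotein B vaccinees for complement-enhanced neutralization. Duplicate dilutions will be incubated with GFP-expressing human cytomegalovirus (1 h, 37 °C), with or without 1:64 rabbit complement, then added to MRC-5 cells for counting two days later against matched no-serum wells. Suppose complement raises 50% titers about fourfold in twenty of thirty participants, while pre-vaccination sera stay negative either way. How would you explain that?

Following the serum through the assay, I see that heating removes each donor's own complement while preserving IgG. During the hour with virus, vaccine-induced antibody binds glycoprotein B, although much of it may not block entry. With rabbit complement present, clustered antibody can recruit C1q and deposit C4b and C3b, which can obstruct entry, aggregate particles or lead to envelope lysis. Each route leaves fewer green cells two days later.

Could virus or cells be lost to the rabbit serum alone? At 1:64, about 1.6%, I expect little toxicity, and any antibody-independent loss also occurs in the matched no-serum wells. The negative pre-vaccination sera further show that human serum plus complement is insufficient. An artefact would have to appear only after vaccination, which makes this explanation unlikely.

I also wonder about the species mismatch. Human IgG activates rabbit complement well, but human complement regulators carried on the virion may restrain it less effectively than they restrain human complement. That could change the size of the enhancement, even substantially, but the effect would still require vaccine-induced antibody bound to virus. It limits extrapolation to people without undermining what the screen detects.

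My explanation is that vaccination induced glycoprotein B antibodies that fix complement on virions, so that in twenty participants about a quarter as much serum achieves the same 50% reduction. The other ten probably have less antibody, or subclasses and epitope specificities that cluster Fc regions less effectively. Any who already neutralize well without complement may simply gain little from it. I would compare enhancement with glycoprotein B binding and IgG1 and IgG3 levels, and confirm that heating the rabbit complement abolishes it. I would report this as vaccine-induced, complement-enhanced neutralization on fibroblasts, and retest a subset with seronegative human complement before claiming the same magnitude in people. The result alone does not establish lysis or protection.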